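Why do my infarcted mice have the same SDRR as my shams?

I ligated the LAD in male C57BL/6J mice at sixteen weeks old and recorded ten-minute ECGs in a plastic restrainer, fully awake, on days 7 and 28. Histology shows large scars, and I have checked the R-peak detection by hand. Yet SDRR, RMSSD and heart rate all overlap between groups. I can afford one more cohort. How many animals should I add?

Spend the money on a different background. A restrained C57BL/6 already has about as little variability as an infarcted mouse, so more of them may just give you a more precise null. C57BL/6 × 129 F1s, such as B6129SF1/J, have roughly four times the SDRR and three times the RMSSD, and infarction can cut those by 60–80%.

Not every lab sees the same pattern, so test it cheaply first. Put a few healthy mice of each type through your normal acclimatisation and ten-minute recording. You want a severalfold gap that disappears ten minutes after intraperitoneal atropine (0.5 mg/kg) plus propranolol (1 mg/kg).

If you get that, calculate numbers from the hybrids' spread, assuming a smaller drop than I quoted. Use both sexes at three to six months. Around half won't survive infarction, so ten survivors means about 25 males or 20 females. Compare them with shams on days 3, 7, 14 and 28.

Your matching heart rates don't establish normal autonomic tone, either. Chronically infarcted hearts beat more slowly on their own, which may cancel sympathetic acceleration.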